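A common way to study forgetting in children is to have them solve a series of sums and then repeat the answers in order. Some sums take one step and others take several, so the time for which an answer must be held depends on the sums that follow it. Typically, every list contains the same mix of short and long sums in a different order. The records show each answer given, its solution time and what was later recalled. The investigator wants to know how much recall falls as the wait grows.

The usual analysis compares answers followed by few and many long sums, but these answers differ in more than delay. Children recall the answer to a multi-step sum worse, even with position balanced and even though retention begins only once that sum is solved. In a fixed mix, answers followed by more long sums tend to come from short sums. The easier answers therefore wait longest, and forgetting looks too small or even reversed.

The shortfall is roughly the long-sum cost multiplied by the difference between delay conditions in their proportion of long-sum answers. Neither holding position constant nor matching answer values removes it. Proceed as follows.

1. Vary each sum's length independently of later lengths. Let the number of long sums per list vary, or preceding, own and subsequent lengths cannot all be separated. Counterbalance orders across sessions, because children improve on retesting.
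2. Score recall against the answer the child gave, so that miscalculation does not count as forgetting.
3. Tabulate accuracy by position, own length and number of subsequent long sums. Compare delays only where position and own length both match, and drop other contrasts.
4. Fit logit(probability correct) = child intercept + position + session + b × own sum is long + d × subsequent long sums, with position categorical. Report b as the own-sum cost and d as forgetting. For a rate per second, substitute measured subsequent solution time.
5. Refit without b. If d moves toward zero or turns positive, suspect masking.
6. Check whether errors match intermediate totals more often than equally close numbers. Competition from those totals is a possible but untested explanation of the cost.
7. Inspect estimates by position and session before pooling.

The adjusted d still combines time with interference, so it is not pure decay. Estimate b from your own data, since the cost may not extend to adults, sentence tasks or processing without intermediate results.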